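Cells that escape an experiment keep doing their jobs, and can make an important gene look dispensable. One mouse tool for deleting genes, TgHoxa3-Cre, is credited with covering two segments of the embryonic hindbrain, but stops short within the second. Neurons from the omitted strip develop normally, and the animals fare better than a complete deletion would allow.

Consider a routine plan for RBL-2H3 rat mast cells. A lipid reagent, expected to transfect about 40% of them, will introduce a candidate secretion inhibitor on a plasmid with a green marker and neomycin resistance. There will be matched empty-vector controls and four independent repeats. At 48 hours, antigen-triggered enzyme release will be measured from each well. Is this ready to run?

As in the mouse, the reach of the tool is narrower than the outcome being judged, so surviving function will mask the loss. The lipid stands in for the deletion tool, and the untransfected majority for the omitted strip. A protein that halved secretion would lower the well's output by only about a fifth, and might be passed over.

These escapers are scattered through a dish, however, and unlike part of a brain they can be discarded. When plasmids enter this line by electric pulse, 0.6 mg/ml of the antibiotic G418 from 24 to 48 hours can enrich expressers from about half to nearly 90%, well ahead of the week usually allowed for selection. Lipid delivery may behave differently, and a lower starting fraction will probably give lower purity.

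The plan therefore needs a pilot. Try that dose and window, count live green cells with and without drug, and adjust the dose if enrichment is poor. Selected controls should still respond to antigen, with spontaneous release below about 3%. If those checks pass, select both groups identically and assay equal numbers of washed survivors.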